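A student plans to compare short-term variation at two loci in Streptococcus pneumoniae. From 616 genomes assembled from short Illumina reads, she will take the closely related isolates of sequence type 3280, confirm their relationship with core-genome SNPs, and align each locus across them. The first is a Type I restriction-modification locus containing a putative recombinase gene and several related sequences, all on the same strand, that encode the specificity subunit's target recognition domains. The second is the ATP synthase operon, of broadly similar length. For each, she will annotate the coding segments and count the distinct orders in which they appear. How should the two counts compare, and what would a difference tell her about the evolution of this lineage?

Your comparison rests on short-read assembly, which works best when a culture contains one version of a sequence and its repeats are shorter than the sequenced fragments. The ATP synthase operon meets both conditions. The restriction-modification locus deserves a closer look, because related specificity segments beside a recombinase suggest a system that shuffles its own DNA.

Could the assembler invent the different orders? It would need repeats too long for read pairs to bridge, and it would have to join them wrongly in several isolates. Different target recognition domains are generally distinct enough to anchor reads, and unresolved repeats more often break a contig than produce a clean alternative order. An occasional false arrangement is possible, but is unlikely to explain the whole contrast. Count only contiguous loci with read pairs supporting their junctions, and confirm representative orders by PCR or long reads.

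The culture may also contain several arrangements, with the assembly showing only the commonest. That would hide some variation, so it would tend to shrink the contrast, and would erase it only if the same form dominated every isolate.

You should expect one order for ATP synthase and several for the restriction-modification locus, even among isolates separated by few core SNPs. Because the segments share a strand, the likely mechanism is recombinase-mediated translocation through excision and reinsertion, since inversion would flip their orientation. The same segments appearing in different orders, with orders recurring across the SNP tree, would support reversible phase variation that can change methylation and restriction specificity. The difference would show that this locus rearranges much faster than the lineage's backbone diverges. It would not by itself demonstrate selection or imported DNA, and the number of orders is neither a count of events nor a guide to ancestry, because switching can repeat and reverse.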